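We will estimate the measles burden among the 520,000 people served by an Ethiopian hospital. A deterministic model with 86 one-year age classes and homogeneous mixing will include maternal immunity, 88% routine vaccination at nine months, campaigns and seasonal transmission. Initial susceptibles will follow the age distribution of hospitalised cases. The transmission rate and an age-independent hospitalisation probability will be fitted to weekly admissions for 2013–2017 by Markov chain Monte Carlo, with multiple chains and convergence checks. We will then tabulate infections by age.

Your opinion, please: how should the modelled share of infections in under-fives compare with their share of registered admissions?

The detail that stands out is homogeneous mixing, since real contacts cluster by age, particularly at school. In this model every susceptible person faces the same force of infection, so the age distribution of infections simply follows that of the susceptibles. For this to spoil the comparison, age differences in exposure would have to outweigh age differences in immunity and go unrepresented elsewhere in the model.

That seems unlikely here. Measles is contagious enough to reach susceptible children through households and neighbourhoods as well as schools, so who lacks immunity largely determines who falls ill. The initial susceptibles are also assigned the ages of hospitalised cases, which already reflect real differences in exposure. As those children grow older, births replenish the youngest classes. With 88% coverage and roughly 85% vaccine effectiveness at nine months, about a quarter of each cohort remains unprotected after the routine dose, in addition to infants whose maternal antibodies have waned before it. Age-specific contacts might shift some infections between preschool and school ages, but probably only modestly.

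The modelled share of infections in under-fives should therefore be broadly similar to their share of registered admissions, with some variation between years as cohorts age and campaigns take effect. Because hospitalisation probability is the same at every age, the model's infections and admissions will have identical age shares. Present agreement with the register as a consistency check, since the starting ages came from those same records.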